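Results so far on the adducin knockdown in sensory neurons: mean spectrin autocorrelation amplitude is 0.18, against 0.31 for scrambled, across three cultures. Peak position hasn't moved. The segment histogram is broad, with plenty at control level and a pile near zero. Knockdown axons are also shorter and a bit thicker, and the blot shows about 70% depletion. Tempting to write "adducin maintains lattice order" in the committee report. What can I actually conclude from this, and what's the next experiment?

I can write, "Adducin knockdown reduces average spectrin periodicity without changing the spacing of the remaining lattice," provided each culture agrees. "Maintains" overreaches, because I haven't separated failed assembly from later loss, or excluded off-target effects and altered growth.

The broad histogram could reflect uneven knockdown or patchy loss within axons. I'll first regroup existing segments by axon, then compare at matched width and distance from the soma, since proximal sensory axons may be weakly periodic even when healthy. I'll also measure spectrin coverage, because empty and disordered segments both score near zero. Co-staining for adducin will show whether the low scorers are the most depleted.

My next experiment is inducible knockdown after the lattice has formed, imaging before induction and once protein has fallen, with scrambled and RNAi-resistant rescue arms. Rescuable loss in regions that were clearly periodic before induction would justify "maintains." If induction isn't practical, I'll transduce mature cultures, adding a second hairpin.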